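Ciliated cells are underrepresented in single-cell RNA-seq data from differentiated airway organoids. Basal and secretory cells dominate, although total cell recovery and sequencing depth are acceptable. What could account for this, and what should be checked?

The likeliest cause is selective loss during preparation, because ciliated cells are fragile and total recovery can hide their absence. Incomplete differentiation comes next, followed by overly strict filtering.

Stain intact sibling organoids for FOXJ1 and acetylated tubulin, and compare with a cytospin of the final suspension. If ciliated cells disappear between the two, try cold-active protease at 4 to 6°C, use wide-bore tips and skip sorting. Single-nucleus sequencing is the fallback. If they are scarce beforehand, differentiate for 28 days, adding 10 µM DAPT for the last two weeks if altered secretory proportions are acceptable.

Before repeating anything, relax the mitochondrial and doublet filters and look for FOXJ1, TPPP3 and CAPS among the discarded cells. Check DEUP1 and CCNO too, since ciliated precursors are easily mislabelled.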